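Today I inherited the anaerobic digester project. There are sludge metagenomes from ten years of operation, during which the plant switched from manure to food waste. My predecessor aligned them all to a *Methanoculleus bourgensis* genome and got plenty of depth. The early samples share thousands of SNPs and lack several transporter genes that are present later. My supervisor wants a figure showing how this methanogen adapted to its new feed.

Before drawing anything, I need to know that early and late reads come from one species. Sludge is full of uncultured organisms, and a relative could map well while lacking those transporters. That is how *Candidatus* Tannerella abscondita, without prtH or forsylisin, passes for ancestral *T. forsythia* in calculus. I don't know whether it happens here, so I will check.

I'll assemble and bin each time point separately, keeping bins at least half complete with under 10% contamination. I'll add isolate and metagenomic genomes from across *Methanoculleus* and cluster at 95% average nucleotide identity. The clusters should hold in both universal and species-derived marker trees without simply tracking bin quality.

After that I can select a reference per cluster, map competitively, and note mixtures. SNPs and uniformly annotated genes get compared only within species, with every missing transporter checked against reads.

If the trend survives, adaptation remains a candidate. If it vanishes, my figure should show a shift from one species to another.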